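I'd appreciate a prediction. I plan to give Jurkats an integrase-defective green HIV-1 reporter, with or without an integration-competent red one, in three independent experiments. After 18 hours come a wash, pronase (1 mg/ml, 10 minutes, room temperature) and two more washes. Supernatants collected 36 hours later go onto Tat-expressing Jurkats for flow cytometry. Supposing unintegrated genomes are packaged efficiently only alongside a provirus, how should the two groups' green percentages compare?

Your readout needs a green genome to leave the producer cell in a particle and then be expressed in an indicator cell. On your supposition, the first step is efficient only in cells that also carry a red provirus. That provirus supplies functional integrase to the particles as well, and Tat in the indicators boosts expression from genomes that remain unintegrated, so the green genome's mutation should not hide its transfer.

The main alternative source of green cells is leftover inoculum, which those same indicators would detect. To obscure the comparison, it would have to rival the newly produced virus. However, three washes remove most free particles, pronase digests the envelope proteins of surface-bound ones, and survivors lose infectivity over another 36 hours at 37°C. Both groups also receive the same green inoculum, so any remainder should give a small, shared background.

The other consideration is that only coinfected cells contribute the extra green virus. If they are rare, the absolute signal will be low, but the direction will not change. The green and red double-positive fraction among your producers will tell you how much to expect. Harvesting about 54 hours after infection allows enough time for production.

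I expect a clearly higher green percentage from the coinfection supernatants, with the green-only group at or near background. Count all green indicator cells, including those that are also red. The size of the difference will depend on your coinfection frequency and cannot be fixed from these details.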